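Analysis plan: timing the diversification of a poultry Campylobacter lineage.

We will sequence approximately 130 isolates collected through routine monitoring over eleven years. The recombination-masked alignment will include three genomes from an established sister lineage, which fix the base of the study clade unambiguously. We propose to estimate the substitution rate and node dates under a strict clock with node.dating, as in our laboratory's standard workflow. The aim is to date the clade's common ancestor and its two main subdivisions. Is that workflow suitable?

The workflow is suitable, and we will retain it. Dating with node.dating is prone to excess diagnostic failures when rtt first has to choose the root by root-to-tip regression. On simulated strict-clock trees from constant-size populations, that combination fails roughly 20-40% of the time because it misplaces the root, and TreeTime behaves similarly. An unknown root would therefore lead us to use BactDating, treedater or LSD.

Our root is supplied by the sister lineage, so no regression search will take place. Given the correct root on those simulated trees, node.dating passes about as often as the other tools, even when it estimates the rate itself. We need neither new software nor an external rate.

1. We will build a maximum-likelihood tree from the full alignment and root it on the three sister genomes.

2. We will remove those genomes while preserving the root of the study clade, and express branch lengths in the units that the dating functions require.

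3. We will match each tip to its collection date and confirm that the data carry temporal signal.

4. We will estimate the rate with ape's estimate.mu and the node dates with estimate.dates. We will not call rtt, which would replace our root with its own choice.

5. We will run posterior predictive and residual checks in DiagnoDating, as we would with any dating tool. Residuals will be tested on pseudo-posterior trees, since a single point estimate can be falsely rejected.

6. If either check fails, we will examine the clock model, remaining recombination, population structure and the strength of the temporal signal, including whether different farms were sampled in different years.

7. If both checks pass, we will take that as evidence of adequate fit, though not proof of correct dates, and report the rate and the three ancestral dates from the outgroup-rooted node.dating analysis.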